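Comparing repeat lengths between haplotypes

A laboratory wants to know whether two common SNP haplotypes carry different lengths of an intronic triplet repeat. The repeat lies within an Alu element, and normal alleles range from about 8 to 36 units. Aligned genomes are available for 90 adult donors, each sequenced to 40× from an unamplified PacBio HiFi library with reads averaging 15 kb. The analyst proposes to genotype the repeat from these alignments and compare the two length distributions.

The first question is how many reads cross the whole repeat and can be placed confidently. The expected number per allele is roughly (C/2) × (R − L − 2F)/R, where C is depth, R is read length, L is repeat length including adjacent homopolymers, and F is the flank required on each side.

With 150-base reads, a longer normal allele leaves little room for flanks, and Alu sequence makes those flanks hard to place. Standard callers can then missize or miss the allele, which is the reason to obtain DNA and sequence long-read amplicons from everyone.

These reads, however, average 15 kb. Allowing 130 bases for the tract and 500 on each side to reach beyond the Alu gives 20 × (15,000 − 130 − 1,000)/15,000, or about 18 spanning reads per allele. Short and long alleles receive nearly equal support, so the analyst can proceed as proposed.

1. Define one set of repeat boundaries on the reference used for alignment.
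2. Run a long-read repeat caller such as TRGT on every genome, keeping the version and settings the same.
3. Check the read support for each allele, and view the reads where coverage is low or a call is unusual.
4. Phase the nearby heterozygous SNPs, and assign each repeat allele to its haplotype using reads that cover both.
5. Compare the length distributions, reporting the number of chromosomes, median and spread for each haplotype.

As with any sequencing measurement, a subset should be sized independently if the counts are later to be described as exact or used as a benchmark. For the present comparison, the existing genomes supply the reads that are needed, and no new sequencing is called for.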